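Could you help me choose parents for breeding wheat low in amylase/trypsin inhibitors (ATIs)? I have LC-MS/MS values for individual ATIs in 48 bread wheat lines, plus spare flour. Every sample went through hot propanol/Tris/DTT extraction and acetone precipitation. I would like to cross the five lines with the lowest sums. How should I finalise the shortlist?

Your extraction is designed for gluten, and it may flatter lines rich in 0.19, 0.53 or WASI. It tends to under-recover these inhibitors despite excellent protein yield, while CM types gain nothing. Identical handling therefore cannot guarantee correct ranks.

Shake 50 mg portions twice in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Pool, dry, digest and quantify, expecting higher sums. Experience varies among laboratories, so first compare individual ATIs from contrasting lines both ways in replicate. If bicarbonate recovers more, remeasure every line before choosing parents.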